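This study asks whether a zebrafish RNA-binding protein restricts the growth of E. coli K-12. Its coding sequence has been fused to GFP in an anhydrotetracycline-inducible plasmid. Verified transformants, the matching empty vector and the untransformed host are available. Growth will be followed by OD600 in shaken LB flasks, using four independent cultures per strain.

**Induction timing.** Cultures will start at OD600 0.05 and remain uninduced until 0.5. Each will then be split between 0.2 µg/mL anhydrotetracycline and solvent. Dosing at inoculation can inhibit empty-vector cells, which would exaggerate toxicity against uninduced cultures and conceal it against the vector control. The untransformed host, grown without antibiotic, cannot reveal this plasmid-dependent effect.

**Outcome.** Density will be recorded half-hourly for four hours, with samples diluted into the linear range. We define D = log2(OD at two hours / OD at induction) and, per culture, ΔD = D(induced) − D(uninduced). A more negative ΔD for the construct than for empty vector will indicate inhibition.

**Validity.** Induced and uninduced empty-vector curves must overlap, since the chosen density has limited support across hosts. Otherwise, we will repeat with later induction or less inducer and verify expression.

**Interpretation.** Inhibition will prompt microscopy for filaments and a repeat with a small tag replacing GFP. A negative result will not exclude mild or slow effects, because few doublings remain after induction.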